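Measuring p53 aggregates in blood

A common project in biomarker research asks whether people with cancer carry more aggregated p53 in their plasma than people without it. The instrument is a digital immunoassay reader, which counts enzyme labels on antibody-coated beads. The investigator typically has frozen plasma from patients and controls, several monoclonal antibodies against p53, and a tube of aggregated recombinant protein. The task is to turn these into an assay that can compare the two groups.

Using one monoclonal for both capture and detection excludes monomers, which carry its epitope only once. Native p53, however, forms dimers and tetramers that also repeat the epitope. These probably explain why controls read high with this design and overlap with patients. The detector should instead recognise a site exposed by unfolding.

1. Capture with DO-1 beads, which bind p53 in any conformation. Prepare biotinylated PAb240, whose epitope is buried in the folded protein, and biotinylated DO-1 for comparison.

2. Bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Capture for 30 minutes at 30°C. Apply 0.3 µg/mL detector, then 150 pM streptavidin-β-galactosidase, for ten minutes each. Wash after every incubation.

3. Run both detectors on at least ten cases and ten identically collected controls. Keep the one that separates the groups and leaves controls near the blank, even if it is several times dimmer. This choice matters most, and it must be made on plasma, because recombinant aggregates favour DO-1 detection. Then tune concentrations for signal-to-blank ratio and dynamic range.

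4. Reserve recombinant aggregates, which vary in size and structure, for positive controls. Make a calibrator by coupling equal amounts of both PEG-spaced epitope peptides to 15 nm carboxylated silica with EDC and sulfo-NHS. Fit a four-parameter logistic curve with 1/y² weighting, report particle equivalents, and derive the detection limit from the blank mean plus 2.5 standard deviations.

5. Check that separation survives normalisation to total protein, and test extreme samples for anti-mouse antibodies.

6. Because PAb240 also binds unfolded monomers, confirm aggregates by pull-down and super-resolution imaging with the same pair, comparing cluster sizes with denatured monomer.

The evidence comes from one centre, so validate any cutoff independently. A raised level establishes neither tumour type nor TP53 mutation status. For other oligomeric proteins, this design remains a hypothesis to test.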